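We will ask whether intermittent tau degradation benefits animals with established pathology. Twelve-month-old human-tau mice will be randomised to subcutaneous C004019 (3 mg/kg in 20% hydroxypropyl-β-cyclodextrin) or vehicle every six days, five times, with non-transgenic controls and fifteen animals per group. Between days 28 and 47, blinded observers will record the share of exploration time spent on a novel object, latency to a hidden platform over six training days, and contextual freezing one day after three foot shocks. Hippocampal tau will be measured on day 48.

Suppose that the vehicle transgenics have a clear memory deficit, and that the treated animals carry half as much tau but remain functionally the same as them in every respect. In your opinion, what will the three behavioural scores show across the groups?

Your three scores respond to what a mouse does: where it sniffs, how soon it reaches a platform and how long it stays still. Tau can affect them only through function, whether that is memory, movement, vision or motivation. Halving it without changing function therefore gives the tests nothing new to detect.

The main way to get a false benefit would be a treatment effect on movement or anxiety. Faster swimming or less wall hugging shortens latency, sluggishness can pass for freezing, and less fear of novelty raises object preference. That would require a functional difference between treated and vehicle mice, which your supposition excludes. Swim speed, total exploration and pre-shock freezing will let you check it in the real experiment.

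I also considered whether practice and handling could resemble recovery. Latencies can fall over six days even in impaired mice, as they learn to leave the wall and climb onto the platform. However, both transgenic groups receive the same injections and training, so this should move their curves together without opening a gap.

I expect treated and vehicle transgenics to be indistinguishable apart from sampling noise, with both worse than the non-transgenic controls. As a rough guide, controls should spend 60 to 70% of their exploration time on the novel object, while both transgenic groups sit nearer the chance level of 50%. Control latencies should fall steeply across training, while the transgenic curves overlap and remain higher. Controls should freeze substantially on return to the shock context, and both transgenic groups should freeze less, by a similar amount. The day 48 assay would then show successful tau lowering with no behavioural benefit at this age and on this schedule.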